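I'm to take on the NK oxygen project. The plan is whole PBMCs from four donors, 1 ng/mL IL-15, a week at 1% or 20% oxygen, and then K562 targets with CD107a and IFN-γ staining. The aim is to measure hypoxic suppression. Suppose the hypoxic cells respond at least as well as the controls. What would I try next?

My instinct would be to culture for longer. But the plan leaves a whole week unobserved, and an effect can come and go in such a gap as slower changes overtake it. When fat export is blocked in the larval fly gut, droplets build up within hours and are much reduced a day later, possibly because uptake also fails.

My slower change would probably be in the controls, which divide and lose cytokine output while the hypoxic cells hardly divide. I could end up dismissing real suppression because my reference had sunk.

So I'd go shorter. These cultures show suppression of both markers on day 3, but level degranulation and reversed IFN-γ on day 7. I'd load a division dye before seeding, harvest on both days, and challenge for five hours at the assigned oxygen. If division explains the reversal, it should shrink among cells with equal division counts. I'd also count dead targets on day 7, when killing remains impaired despite normal degranulation.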